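A result can be steady under one method and still move well beyond its error bars under another, because internal checks keep the method constant.

Chemists meet this when classifying rings in excited hydrocarbons by calculated magnetic shielding. A ring can come out antiaromatic by one calculation and nonaromatic by another, although the first passes its spin check. Nobody has established why.

Marine biologists meet it when predicting how plankton feed from their RNA. Changing the reference library can erase a seasonal pattern, probably because only transcripts resembling the library get counted. No amount of read resampling reveals this.

Exercise.

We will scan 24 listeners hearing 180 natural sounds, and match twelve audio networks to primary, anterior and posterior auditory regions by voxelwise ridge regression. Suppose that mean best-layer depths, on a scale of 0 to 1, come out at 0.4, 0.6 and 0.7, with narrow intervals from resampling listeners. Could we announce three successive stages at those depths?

Solution. The intervals all assume one measure of fit, so they omit any uncertainty in choosing it. Regression occupies the position of the shielding calculation or library, and the depths are the resulting labels. Regression can overlook features absent from cortex, whereas representational similarity analysis (RSA) counts them. Best layers that replicate almost perfectly across listeners can shift substantially between the two, so three exact stages would be overclaiming.

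Neither metric is the accepted standard. Calculate depths with both, and compare their correlation with each one's split-half reliability. Test regional differences under each using paired signed-rank tests across networks. Expect primary versus non-primary to hold up better than the finer ordering, and announce only the differences that both metrics support.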